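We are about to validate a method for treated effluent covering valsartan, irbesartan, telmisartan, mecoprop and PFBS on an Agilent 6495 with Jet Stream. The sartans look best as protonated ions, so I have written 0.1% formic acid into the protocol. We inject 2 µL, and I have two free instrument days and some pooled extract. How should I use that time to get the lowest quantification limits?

Spend it on replacing the formic acid with 1 mM ammonium fluoride. Preferring positive mode does not mean that sartans prefer acid. On your source, the swap can increase [M+H]+ for most of them by an order of magnitude, so your draft may capture only a tenth of the available signal. Despite fluoride's negative-mode reputation, anticipate just a 20–40% difference for mecoprop and PFBS.

On the first day, inject a 5 ng/mL standard repeatedly with each additive, checking both polarities. That level should leave room for the increase without saturation. Rinse the system thoroughly between additives and use generous retention windows. Work out the ratio of mean areas, fluoride over formic acid, for each analyte. Tenfold is a planning figure with little independent confirmation, so let your own sartan ratios settle the protocol.

On the second day, establish where the weaker transitions reach a signal-to-noise ratio of 10. Then spike your pooled extract and calculate 100 × (spiked area − unspiked area) / solvent standard area. Look for 80–120%, and use labeled surrogates to correct remaining suppression.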